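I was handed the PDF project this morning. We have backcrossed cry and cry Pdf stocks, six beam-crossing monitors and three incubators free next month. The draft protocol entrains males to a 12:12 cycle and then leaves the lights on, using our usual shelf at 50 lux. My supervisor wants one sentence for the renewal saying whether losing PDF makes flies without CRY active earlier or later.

What would that shelf tell me? These flies still see, and without PDF their phase depends on brightness. I could get a delay of several hours in dim light and an equally convincing advance in bright light. The cry controls would barely move, so they wouldn't warn me, and neither would repeating the run at 50 lux.

So I need all three incubators, at about 30, 300 and 1,000 lux measured at the tubes, each holding 30 flies per genotype. Entrainment and temperature must match.

I'll record nine days for period and rhythmicity, but take each fly's fitted cosine peak on day two, since double-mutant rhythms fade within about five cycles. Even that peak includes drift from their shorter period.

At each intensity I'll subtract the control circular mean from the mutant one and wrap it as ((difference + 12) mod 24) − 12. Then I'll bootstrap flies to test whether it changes with brightness, and repeat the series. The renewal gets an unqualified "earlier" or "later" only if the sign holds throughout.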